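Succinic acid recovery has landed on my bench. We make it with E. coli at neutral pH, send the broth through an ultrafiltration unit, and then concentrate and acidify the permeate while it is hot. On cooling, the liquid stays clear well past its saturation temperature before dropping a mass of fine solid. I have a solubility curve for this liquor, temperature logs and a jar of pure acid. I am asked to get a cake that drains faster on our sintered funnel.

The ultrafiltration comes before any solid forms. Succinate stays dissolved during the fermentation, and the crystals appear later in a cell-free liquid whose cooling I control.

That settles my one doubt about seeding. It can backfire when a product such as feruloyltyramine precipitates among living cells and the whole broth must pass through a coarse filter. The evidence is slim, but in that setting I would allow spontaneous nucleation. Here I have a conventional crystallization, with fines that point to late, sudden nucleation, so seeding is the sensible remedy.

I will read the saturation temperature from the curve, cool to about 3 °C below it, and add sieved crystals at around 1% of the expected yield. After confirming that they persist, I will hold for half an hour with gentle stirring, then cool slowly over several hours. I will filter, wash sparingly with cold water and dry the cake, recording drainage time and recovery. If fines persist, I will slow the early part of the cooling.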